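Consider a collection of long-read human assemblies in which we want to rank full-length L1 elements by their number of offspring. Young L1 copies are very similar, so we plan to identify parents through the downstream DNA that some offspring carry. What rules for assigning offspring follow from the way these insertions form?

Begin with the source. It normally sits between two copies of a target-site duplication (TSD), so reading downstream we meet its tail, its TSD and then the surrounding DNA. A transcript that runs past the tail copies these in order. The offspring holds that extra sequence inside its own new TSDs.

It follows that a brief extension would contain little beyond the source's TSD. That is too little to place genome-wide, but it can be compared with a few candidates. Polymorphic human SVAs carry transductions as short as 9 bp, often matching a candidate's TSD. For L1, detection at that length still needs demonstrating.

Next, each offspring adds another copy of the segment to a genome. A productive source can therefore make its own flank non-unique, and a unique-hit rule can discard its offspring. Inserted copies are recognisable, however, by their tails and TSDs.

These points give the procedure.

1. Align each insertion, with 500 bp of both flanks, to its subfamily consensus. Inspect it and flag extra non-poly(A) 3′ sequence inside its TSDs, even below 30 bp.

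2. Select candidate sources from GRCh38, T2T-CHM13 and the assemblies using only L1 similarity. Compare short segments with the sequence after their tails.

3. Short strings can match by chance, so repeat with equally many unrelated L1 tails. Lower the cutoff only as far as candidates clearly outperform these controls. With similar rates, leave the segments unresolved.

4. Map longer segments in parts and filter by identity. Rule out as origins any hits followed by poly(A) or enclosed with an L1 in one TSD pair. Favour hits shared with chimpanzee, and mark remaining ties ambiguous.

5. Seek sources beside the origin and check for their TSD in the segment. An excluded L1 copy may itself be the immediate source.

Calculate both rankings, with and without short calls, and use the one without them unless step 3 supports their inclusion.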